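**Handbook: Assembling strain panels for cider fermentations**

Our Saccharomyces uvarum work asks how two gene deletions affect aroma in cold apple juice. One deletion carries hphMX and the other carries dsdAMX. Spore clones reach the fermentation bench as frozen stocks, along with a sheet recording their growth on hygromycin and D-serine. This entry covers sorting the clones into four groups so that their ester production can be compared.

1. Accept the hygromycin column, but mark the D-serine column provisional. Calls for dsdAMX can be much less accurate, and misgrouped clones distort ester differences. Correct parental controls and even segregation can coexist with these mistakes.
2. **Type every stock at the dsdAMX locus by PCR, whether or not it grew.** Errors may run either way. Use one flanking primer with cassette and native-gene primers that give distinguishable sizes, designed for S. uvarum. Run both parents and a water blank to reveal failure or contamination.
3. Repeat empty lanes, since they establish nothing. For double bands, restreak and check ploidy, since both alleles are present.
4. Spot-check hphMX in about 30 clones across the groups, extending to all if an error is confirmed, because antibiotic scores are not infallible.
5. Count disagreements by direction, plate and background, and retest them from single colonies. Evidence for this problem is limited and may not transfer between species, so we need our own rate.
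6. Group clones by final genotype, omitting unresolved ones. Retain plate and PCR records so that corrections remain traceable.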